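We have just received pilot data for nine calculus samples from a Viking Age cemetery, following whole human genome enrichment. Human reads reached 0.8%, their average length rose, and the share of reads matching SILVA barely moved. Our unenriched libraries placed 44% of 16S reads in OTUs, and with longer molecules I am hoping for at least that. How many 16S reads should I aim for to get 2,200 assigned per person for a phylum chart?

Your 44% comes from before enrichment, and capture can cut that rate roughly in half. Longer human molecules, stable SILVA matching, and under 1% human DNA offer no protection. Divide your target by half the shotgun rate: 2,200 ÷ (0.44 × 0.5) means 10,000 16S reads each, twice the obvious answer. Evidence for this factor is slim, so run identical OTU picking on your pilot and unenriched data, and substitute your own ratio. Check duplicates before scaling up. The reads that do get assigned should give much the same phylum chart.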